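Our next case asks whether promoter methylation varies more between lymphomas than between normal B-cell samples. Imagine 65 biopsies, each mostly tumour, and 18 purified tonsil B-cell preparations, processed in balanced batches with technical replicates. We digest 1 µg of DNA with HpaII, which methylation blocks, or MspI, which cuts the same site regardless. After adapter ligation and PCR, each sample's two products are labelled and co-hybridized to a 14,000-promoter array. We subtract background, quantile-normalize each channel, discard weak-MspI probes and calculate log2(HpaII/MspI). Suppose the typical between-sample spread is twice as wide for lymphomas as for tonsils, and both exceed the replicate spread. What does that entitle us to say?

I first want to know what else varies more among lymphomas than among tonsils. Copy number is an obvious candidate, since an extra chromosome copy supplies more DNA to its probes. But both digests come from the same DNA, so a gain from two copies to three raises both signals by about half and cancels in the ratio. Cancellation fails near background, as with homozygous deletions, but the weak-MspI filter removes those probes. Residual nonlinearity would have to be large and widespread to double the typical spread, which seems unlikely.

I also notice that biopsies are being compared with purified cells. If tumour content varies by roughly ten percentage points, a promoter differing completely between tumour and bystander cells would shift by about ten points of methylation. That could matter at lineage-specific promoters, but most promoters have similar states across normal cell types. Where the difference is tumour-specific, admixture mostly dilutes it. I doubt this explains a doubling at the typical probe.

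Quantile normalization could flatten genuine global shifts and redistribute some of them across probes, so I would not translate the spread directly into percent methylation. It has little scope to create this contrast from otherwise similar samples, and the replicates and balanced batches argue against processing noise.

I would conclude that methylation at the assayed promoter HpaII sites varies more between these lymphomas than between normal tonsil B-cell preparations, with about twice the spread on the log-ratio scale. This is a finding about differences between patients, and it does not measure variation among cells within a tumour.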